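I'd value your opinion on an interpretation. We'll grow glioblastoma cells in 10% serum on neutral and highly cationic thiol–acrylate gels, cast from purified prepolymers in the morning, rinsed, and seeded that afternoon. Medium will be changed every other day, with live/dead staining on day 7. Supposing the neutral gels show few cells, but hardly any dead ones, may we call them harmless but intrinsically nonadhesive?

Notice how little time separates making your material from testing it. Substances trapped during fabrication can take days to diffuse away, so an early assay measures the material and its contents together. A sample that performs well doesn't clear the process, since it may simply compensate for what it contains.

Your cationic gel could be that sample. Nor will the stain reassure you, because cells that fail to attach leave with the medium. You could blame the neutral network for a fault of its preparation.

These gels can inhibit colonization after a brief rinse, purified prepolymers notwithstanding. Leachables are the probable cause, although none has been identified, and high charge hides the effect. Cast another set earlier and dialyze it against water for several days, renewing the bath daily. Disinfect for an hour in 70% ethanol, treating some undialyzed discs likewise, then wash in sterile PBS and seed everything alongside your same-day gels. Count after a few hours and on days 3 and 7. If dialyzed neutral gels approach the cationic ones, you can't call them intrinsically nonadhesive.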